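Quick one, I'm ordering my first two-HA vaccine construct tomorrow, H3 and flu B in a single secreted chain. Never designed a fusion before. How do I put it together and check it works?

Put B first, because an antigen ahead of it can weaken the B antibody response, even with foldons and long linkers. I'd use a signal peptide followed directly by the B ectodomain, a short glycine-rich linker, a foldon, a longer glycine-rich linker (about 37 residues, though length matters less than order), the H3 ectodomain and a His tag. Remove both transmembrane regions and cytoplasmic tails, plus the second HA's signal peptide. Keep the native monobasic cleavage sites, choose a Victoria lineage B, and order it codon-optimized in a CMV vector.

B may need a free N-terminus to fold, but that's unproven. This order is the default for mRNA-encoded fusions and is less certain for purified protein, so definitely order each HA alone with a foldon too. Those are your controls and ELISA antigens, and mixing them is your fallback vaccine. Before submitting, translate the whole insert to check the frame and stop codon, and confirm it has a Kozak sequence.

Transfect 30 mL of Expi293 cells and harvest on day four or five. Blot both cells and medium for the tag, expecting roughly 150 to 180 kDa with glycans. Protein stuck in the cells usually means poor folding, so try expression at 32 °C. Purify on a nickel resin that tolerates your medium, remove the imidazole that day, and stay below about 1 mg/mL initially.

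On Superose 6, you want a main peak clear of the void, ideally confirmed at roughly 450 to 500 kDa by mass photometry or SEC-MALS. Then compare each half with its single HA control using conformation-dependent antibodies, such as CR8020 for the H3 stem and strain-matched head antibodies for both. Don't rely on hemagglutination, because good soluble trimers often fail it.

Once it passes, give groups of eight mice about 5 micrograms with squalene adjuvant at weeks zero and three, alongside a dose-matched mixture. Measure HAI against both strains at week five to see whether fusion has cost either response, adding neutralization for recent H3 strains, which agglutinate red cells poorly.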